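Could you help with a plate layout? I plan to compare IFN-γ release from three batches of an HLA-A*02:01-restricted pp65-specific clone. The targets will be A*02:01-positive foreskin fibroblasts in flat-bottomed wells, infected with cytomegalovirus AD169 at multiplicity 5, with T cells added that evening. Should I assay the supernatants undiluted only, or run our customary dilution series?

An HLA mismatch would be the first worry, but your fibroblasts carry the right allotype.

You are counting on a signal known from a laboratory strain, and such signals can vanish when they depend on that strain's quirks. With clinical-like TB40-BAC4, pp65 recognition can be at background when T cells arrive at 48 hours, even with IFN-γ pretreatment and without US2, US3 and US6. AD169 probably does better because it delivers so much pp65. Reports differ, so anyone making that switch should pilot timing, dose and effectors.

The mistake requires a change of strain, however, and you are using AD169 itself, early, when its pp65 is well presented. Expect a clear response, and run the customary dilution series so that each batch falls on the standard curve.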